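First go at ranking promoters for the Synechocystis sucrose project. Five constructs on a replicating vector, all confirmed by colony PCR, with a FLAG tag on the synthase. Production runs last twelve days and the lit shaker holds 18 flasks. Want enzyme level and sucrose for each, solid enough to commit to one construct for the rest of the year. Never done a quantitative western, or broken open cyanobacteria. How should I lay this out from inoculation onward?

Run five constructs plus an empty-vector control in triplicate, using independent clones, which fills your 18 places. Choose on sucrose, with the western as support.

Inoculate from exponential precultures at OD730 0.1 in 50 mL BG-11 with antibiotic, at 30 °C and about 50 µmol photons/m²/s. Add any salt or inducer at matched density. Rotate positions daily and replace evaporated water by weight. Every two days, record OD and freeze supernatant for an enzymatic sucrose assay with a glucose blank. On days four and twelve, freeze pellets equivalent to 5 mL at OD 1.

Practice lysis on spare culture first. Bead-beat in 300 µL buffer with protease inhibitors and 0.1 mm glass beads, for six 30-second bursts with ice between. Spin hard, expect a blue supernatant, and measure protein by BCA.

Run a twofold dilution series of your strongest sample to find the anti-FLAG linear range, then load within it, usually 2 to 10 µg. Put one complete replicate set and a pooled reference on each blot, and normalize to total protein stain. Use chemiluminescence without saturation, since the pigments fluoresce. The early ranking may not last, so compare days four and twelve on the same blot to see whether each construct holds its enzyme level.

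Finally, repeat the best two from fresh cultures and sequence their plasmids at the end, as colony PCR misses point mutations. Commit to the reproducible sucrose winner, taking the healthier grower in a tie.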